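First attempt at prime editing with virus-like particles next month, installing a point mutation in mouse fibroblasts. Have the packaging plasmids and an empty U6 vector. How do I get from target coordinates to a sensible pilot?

Design a few epegRNAs, rank them by plasmid transfection, and package the best two. First check which aptamer your packaging system needs, usually MS2 for v3 or com for v3b, since your empty vector may lack it.

Put about 200 bases around the target, confirmed in your fibroblasts, into PRIDICT or PrimeDesign. Choose six to eight designs nicking close upstream of the edit, with primer binding sites of 10 to 15 nucleotides and templates extending about 10 beyond it. Disrupt the PAM silently if possible. Keep spacers at 20 nucleotides, retaining the native first base or replacing it with G. Check that neither the software nor the vector adds an extra 5′ G, which can reduce VLP loading and editing at some targets. Clone each with the aptamer scaffold, tevopreQ1 motif and terminator, then screen with PEmax in Neuro-2a, with and without a nicking guide.

Transfect HEK293T cells at your system's published plasmid ratios, including an aptamer-tagged nicking guide if it helped. Harvest at 48 hours, filter at 0.45 µm, concentrate 100-fold with PEG or ultracentrifugation, and freeze single-use aliquots.

Treat fibroblasts at 30 to 50% confluence in 48-well plates with 0, 1, 5 and 20 µl in duplicate, then sequence amplicons at 72 hours. Package a published Dnmt1 guide alongside and test it in both cell types. If it works only in Neuro-2a, suspect fibroblast uptake or mismatch repair. If it fails in both, troubleshoot production.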